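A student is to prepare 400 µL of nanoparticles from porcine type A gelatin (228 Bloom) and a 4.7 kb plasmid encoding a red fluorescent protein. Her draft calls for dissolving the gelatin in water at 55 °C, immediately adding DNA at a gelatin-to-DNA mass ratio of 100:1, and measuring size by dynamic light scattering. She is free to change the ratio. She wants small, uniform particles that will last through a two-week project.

**Question 1. Which step in her draft most needs changing, and why?**

She needs to cool the gelatin to about 37 °C before adding DNA. With these materials in water at 100:1, mixing at 55 °C gives particles more than twice as large, and much less uniform, than mixing at 37 °C or room temperature. The cause is unsettled. Gelatin loses its helices by roughly 40 °C, and melted chains may pack less compactly with DNA, or surplus gelatin may link complexes together during cooling.

**Question 2. What ratio and procedure should she use for her 400 µL?**

A ratio of 30:1 works well. Both 30:1 and 70:1 give small, uniform particles, whereas 50:1 lies close to charge neutrality and aggregates.

She should dissolve gelatin at 3 mg/mL in purified water at 55 °C and bring it down to 37 °C. To 200 µL of this she adds 200 µL of 100 µg/mL plasmid in water, also at 37 °C, and vortexes at maximum speed for 1 minute. The mixture will be at about pH 6.2, and she can expect diameters a little under 200 nm. The harm from hot mixing is established at 100:1, so at 30:1 cooling first is a precaution, and one that costs only a short wait.

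**Question 3. Does she have any further use for the 55 °C bath?**

Yes, because heating and cooling stabilize particles that have already formed. Protamine-coated 30:1 particles grow within days if they have not been cycled, while cycled ones hold their size for three weeks in refrigerated water. After assembly at 37 °C, she should therefore run four cycles of 30 minutes at 55 °C and 5 minutes at 0 °C, chilling rapidly each time. She should then coat the particles with protamine and keep them in water at 4 °C for her two weeks.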